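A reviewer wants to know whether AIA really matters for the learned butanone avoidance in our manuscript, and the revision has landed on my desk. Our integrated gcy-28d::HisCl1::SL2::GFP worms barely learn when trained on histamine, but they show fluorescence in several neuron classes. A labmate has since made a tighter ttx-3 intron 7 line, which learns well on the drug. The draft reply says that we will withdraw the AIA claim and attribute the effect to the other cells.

That reply goes further than our evidence. The tighter line could learn because other neurons stand in for AIA, or because it makes too little channel. What I need to know is whether our original defect depends on AIA being among the silenced cells. I can test that by removing HisCl1 from AIA in the integrated strain.

1. I will tabulate expression frequency for every labeled neuron in our integrant. Patterns from other gcy-28d transgenes are too variable to borrow.

2. I will build long ins-1 plasmids expressing sense and antisense HisCl1 and coinject them at matching concentrations. A second pair under unc-4 will spare AVF instead. These strains get most of my effort.

3. I will make corresponding GFP knockdowns to see whether the RNA effect spreads beyond its target. Dim cells will be hard to judge, and I must disclose that ins-1 might also spare ASI.

4. Parent and knockdown strains will each spend 90 minutes without food in buffer alone, 1 mm butanone solution (1 millimolar), 10 mM histamine, or both compounds. I will wash three times and measure chemotaxis without histamine.

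5. For each strain, a two-way ANOVA will test the interaction of odor and drug. Drug-free learning and attraction after drug alone must both be normal. I am looking for learned avoidance to reappear on histamine when AIA is spared.

6. I will include ttx-3 intron 7, short ins-1, and their combination. If the combination fails to learn even without histamine, it tells me nothing about acute silencing.

7. I will add gcy-28d::unc-103(gf) as supporting evidence only, because permanent silencing cannot isolate the training period and may reach cells I cannot see.

Recovery would let us tell the reviewer that AIA belongs to the responsible circuit, probably acting redundantly with unidentified partners. Without recovery despite good knockdown, I would leave its role unresolved. Neither outcome would speak for other odors or appetitive learning.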